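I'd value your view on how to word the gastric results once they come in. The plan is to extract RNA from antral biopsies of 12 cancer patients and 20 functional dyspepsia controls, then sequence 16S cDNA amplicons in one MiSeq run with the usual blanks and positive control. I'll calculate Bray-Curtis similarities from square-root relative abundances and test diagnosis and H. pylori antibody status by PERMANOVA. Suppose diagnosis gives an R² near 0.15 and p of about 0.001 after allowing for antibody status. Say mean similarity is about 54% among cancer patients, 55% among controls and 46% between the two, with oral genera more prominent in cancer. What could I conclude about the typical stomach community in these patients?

PERMANOVA compares dissimilarities between groups with those within them, and shuffles labels to see how often chance gives as much separation. It can also respond to one group being more scattered, particularly when that is the smaller group, so I'd want to know whether your 12 cancer patients are simply more variable than the 20 controls.

Your similarities answer that. Within-group dissimilarity is 46% for cancer and 45% for controls, so the spreads are practically the same. Between groups it is 54%. If both shared a centre and differed only in spread, I'd expect the between-group figure to sit near the two within-group figures, and yours is eight or nine points above both. So I'd read this as a real shift in typical composition.

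An R² near 0.15 makes it a moderate shift, with plenty of individual variation remaining, and it holds after allowing for antibody status. You could write: "Antral bacterial community composition, profiled from 16S rRNA, differed between gastric cancer patients and functional dyspepsia controls after adjustment for H. pylori antibody status (PERMANOVA, R² ≈ 0.15, p ≈ 0.001), with oral genera relatively more abundant in cancer. Mean Bray-Curtis similarity was comparable within the groups (54% and 55%) and lower between them (46%)."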